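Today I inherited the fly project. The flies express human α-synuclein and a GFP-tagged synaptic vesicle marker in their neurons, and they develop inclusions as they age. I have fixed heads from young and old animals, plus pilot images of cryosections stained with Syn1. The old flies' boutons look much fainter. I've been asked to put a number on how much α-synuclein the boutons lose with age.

What could make a bouton faint? It might hold less protein, or Syn1 might bind less of what it holds. Syn1 needs residues 91–99, on the margin of the fibril core, and my old flies are the ones with aggregates. Epitope burial would produce exactly the result we expect, and more Syn1 images would never expose it. Nor would dropping pSer129-positive boutons settle the matter.

So above all I need a view of another part of the molecule. I'll order an antibody to the C-terminal tail, around residues 130–140. Flies have no α-synuclein of their own, so animals without the transgene can serve as my specificity control for both antibodies.

I'll collect alternating sections from each head onto three slides. One gets Syn1 and one gets the tail antibody, which avoids trouble with same-host primaries. The last gets pSer129 to check pathology, kept apart because it could obstruct binding to the tail.

My masks must come from GFP alone, or I'd overlook the faintest boutons. I'll measure α-synuclein minus background in each mask and count boutons per area, since old flies may simply have fewer. Each antibody gets its own threshold from the transgene-free sections, unchanged between ages.

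The fly is my replicate. After averaging within flies, I'll work out the positive fraction and 100 × (1 − old mean intensity / young mean intensity) for each antibody. Young flies should give similar positive fractions with both, or I have a sensitivity problem. I'll also sweep the thresholds, because a moderate fade could tip many boutons under the line.

If both stains fade, I'll report depletion, with the two intensity figures up front. Anything extra from Syn1 goes down as possible masking, and I won't describe those boutons as empty. Masking isn't established here, affinity may matter, and the tail can be cleaved off. I'll leave solubility alone unless we fractionate some heads.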